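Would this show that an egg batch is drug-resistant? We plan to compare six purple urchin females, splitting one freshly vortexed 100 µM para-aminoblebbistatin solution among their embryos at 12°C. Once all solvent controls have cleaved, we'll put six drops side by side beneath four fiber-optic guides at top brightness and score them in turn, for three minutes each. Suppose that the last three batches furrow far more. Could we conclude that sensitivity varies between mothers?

Best answer. Most people would ask about unequal dosing, but all your batches get the same well-mixed solution. What does differ is how long each sample waits under the viewing light. If illumination wears away a treatment's effect, exposure accumulates down the queue, and scoring order can pass for a biological difference.

Your first drop is finished by three minutes, while the fourth has been lit for nine before you begin it. The later batches are therefore biased toward furrowing, and you could label their mothers resistant when all six are equally sensitive.

That result wouldn't establish maternal variation. Para-aminoblebbistatin is known as a photostable inhibitor, yet in this species 5–7 minutes of intense white fiber-optic light can end the block without any washout. Constriction starts promptly and can go all the way to two cells. Probably the drug is being inactivated, though a contribution from heat hasn't been excluded.

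Keep all six cultures in a dark incubator and follow development in their separate solvent controls. At the same interval after each control divides, fix the corresponding treated batch under dim light. Then code the samples and count furrows and completed divisions separately. If you need a live check along the way, look briefly at 200–300 µL in weak transmitted light and throw it away, so that every embryo in the comparison comes from an unexposed culture.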